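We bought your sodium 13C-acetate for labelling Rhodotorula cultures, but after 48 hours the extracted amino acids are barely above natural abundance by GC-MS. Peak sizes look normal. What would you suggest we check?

Check the medium first, because the likeliest cause is unlabelled carbon swamping the tracer. Glucose can suppress acetate use, while yeast extract and peptone supply ready-made amino acids. Try washed cells in yeast nitrogen base with ammonium sulfate, no amino acids, and 20 to 30 mM labelled acetate as the sole carbon source.

Next, check whether the cells grew after the addition, since old biomass gives normal peaks with little label. Adapt them on unlabelled acetate, inoculate at OD 0.05 to 0.1, and allow at least three doublings. Buffer near pH 6 with 100 mM MES, as acetate is inhibitory in acidic medium and its consumption raises the pH.

Also inspect the raw glutamate spectrum, since glutamate labels early. A narrow ion window can miss heavier isotopologues, and with 1-13C-acetate, much of the label leaves as CO2 or sits in carboxyl groups that some fragments lose. For TBDMS glutamate, record m/z 432 to 437.

The quickest way to separate these is to assay acetate in the spent medium. If most remains, uptake is the problem. If it has gone, suspect dilution, respiration or the ion selection.

Should an acetate-only culture grow and still show no label, send us the lot number, medium recipe and spectra. A proton NMR of your stock in D2O will check its enrichment directly.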